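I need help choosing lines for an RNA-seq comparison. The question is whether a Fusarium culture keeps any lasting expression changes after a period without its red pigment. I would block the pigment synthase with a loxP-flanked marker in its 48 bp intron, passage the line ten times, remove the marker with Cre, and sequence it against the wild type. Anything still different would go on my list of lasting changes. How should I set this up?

Move the marker to about 7 bp upstream of the start codon. In Fusarium, the loxP scar left in a short intron can substantially impair a pigment gene despite intact splice signals, so your lasting changes could reflect a synthase that never recovered. An upstream scar allows much better recovery.

Results differ between labs, so first compare colour onset and intensity in equal plugs of PCR-confirmed excisants, disrupted parent and wild type. Expect largely restored colour, and sequence those lines. If colour lags, rebuild by scarless replacement before extracting RNA.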